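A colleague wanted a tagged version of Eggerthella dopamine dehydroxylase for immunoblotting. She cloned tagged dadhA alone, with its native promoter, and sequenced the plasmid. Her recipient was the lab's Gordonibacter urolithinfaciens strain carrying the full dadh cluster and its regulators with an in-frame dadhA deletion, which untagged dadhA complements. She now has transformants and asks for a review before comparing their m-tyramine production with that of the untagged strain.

The single-gene insert is appropriate. An insert must span the whole co-induced cluster when Gordonibacter would otherwise lack the enzyme's own accessory genes, dadhD–H, some of which annotation gives no reason to keep. Her recipient already carries them, and complementation by untagged dadhA shows that they function.

She should proceed with the comparison, growing tagged, untagged and empty-vector strains with dopamine and measuring m-tyramine by LC–MS/MS. Lower activity in the tagged strain can reasonably be attributed to the tag. Nothing needs adding to her plasmid.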